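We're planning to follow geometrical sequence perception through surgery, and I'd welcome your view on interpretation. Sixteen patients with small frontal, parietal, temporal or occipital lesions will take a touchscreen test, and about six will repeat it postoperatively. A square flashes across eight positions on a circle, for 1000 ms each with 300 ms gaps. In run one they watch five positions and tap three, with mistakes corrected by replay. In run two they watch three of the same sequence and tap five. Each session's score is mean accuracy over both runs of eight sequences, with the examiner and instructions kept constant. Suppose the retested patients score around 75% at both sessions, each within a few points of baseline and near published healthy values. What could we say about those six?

Each patient serves as their own control, with the same examiner and instructions, so the comparison across surgery is a direct one. A score around 75% also leaves room to move in either direction, so neither a ceiling nor a floor is forcing the sessions to agree.

The part worth thinking through is the pooling. Run one leans on anticipating the pattern from its geometry, while run two leans more on remembering a sequence already seen. Had scores fallen, the mean alone would not have told you which ability had suffered. With unchanged scores, the question is whether a loss in one run could be hidden. A 20-point drop in either run would lower the pooled score by about 10 points, or by 7.5 for run one if you weight by taps. That is well beyond the few points you describe. To conceal it, the other run would have to improve by a similar amount, and that cancellation would have to be nearly exact in any affected patient. This is unlikely, especially as the runs draw on overlapping abilities: recognising the geometry makes a sequence easier to remember, and memory is needed to extract the geometry in the first place. Being near healthy values also leaves little poor performance for either a memory or a geometry deficit to explain.

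The resolution is still that of a short test, so a subtle change could go undetected or be offset by a little practice, and six patients with varied lesions cannot speak for every site or for those not retested.

You can say that these six performed near published healthy levels before surgery and retained that performance afterwards, with no detectable decline in geometrical sequence perception as measured by this task.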